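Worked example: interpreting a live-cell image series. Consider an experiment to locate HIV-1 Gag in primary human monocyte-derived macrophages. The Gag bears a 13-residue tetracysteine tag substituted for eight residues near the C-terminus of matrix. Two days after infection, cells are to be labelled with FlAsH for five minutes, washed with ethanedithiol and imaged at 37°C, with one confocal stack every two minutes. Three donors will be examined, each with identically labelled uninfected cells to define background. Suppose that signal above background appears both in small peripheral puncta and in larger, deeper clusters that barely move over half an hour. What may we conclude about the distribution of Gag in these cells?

FlAsH crosses membranes and fluoresces on binding the tetracysteine motif, so it reveals tagged Gag throughout the cell, most clearly where Gag is concentrated. It also binds some cellular cysteine-rich proteins, but the identically labelled uninfected cells account for that background, and both signals exceed it.

We may therefore conclude, provided the donors agree, that Gag accumulates both in small puncta at or near the cell surface and in larger, deeper pools that are nearly stationary over half an hour. The latter are consistent with macrophage virus-containing compartments. Since these can be deep folds of the plasma membrane, identifying the compartment would require a membrane marker.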